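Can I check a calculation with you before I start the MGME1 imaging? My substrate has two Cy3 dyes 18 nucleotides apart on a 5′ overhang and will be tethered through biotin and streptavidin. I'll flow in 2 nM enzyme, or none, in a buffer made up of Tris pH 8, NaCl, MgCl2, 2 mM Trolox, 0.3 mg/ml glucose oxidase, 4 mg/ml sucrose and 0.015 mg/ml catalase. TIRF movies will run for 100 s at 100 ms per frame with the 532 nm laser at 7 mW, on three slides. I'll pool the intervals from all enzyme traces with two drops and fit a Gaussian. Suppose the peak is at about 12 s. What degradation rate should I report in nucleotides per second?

The arithmetic is 18 nucleotides over 12 s, or 1.5 nucleotides per second, provided both drops mark MGME1 releasing a dye. Bleaching gives an identical drop, so the dyes need to last much longer than 12 s. With Trolox and a working oxygen scavenger, I'd normally expect them to.

But your buffer lists sucrose. Glucose oxidase needs glucose, and nothing in that mixture is there to split sucrose. Apart from whatever trace contaminants allow, it won't remove oxygen, so you'd be imaging in essentially air-saturated buffer. Trolox suppresses blinking but won't make up for that.

Would bleaching then be fast enough to matter? The lifetime depends on the area your 7 mW covers, but unprotected Cy3 at single-molecule intensities lasts roughly seconds to tens of seconds. That overlaps your interval and fits easily within a 100 s movie. Many molecules would show two drops without being digested, and others would show one bleach and one cleavage. Pooling every two-drop trace mixes these with real events, and slow digestions are especially likely to be cut short.

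Would a peak itself be reassuring? Not very. Bleaching intervals are roughly exponential, but missing the shortest ones can create a hump, and a Gaussian fit will return a centre regardless. Your no-enzyme slides would probably show plenty of two-drop traces, revealing the problem without telling you which enzyme traces were real.

So check whether sucrose is just a slip in the written recipe, and use about 4 mg/ml D-glucose, adding the oxidase just before imaging. Confirm that two-drop traces are rare without enzyme. With the buffer as written, you shouldn't report a rate from that peak. If an enzyme-dependent 12 s peak remains with glucose, report about 1.5 nucleotides per second.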